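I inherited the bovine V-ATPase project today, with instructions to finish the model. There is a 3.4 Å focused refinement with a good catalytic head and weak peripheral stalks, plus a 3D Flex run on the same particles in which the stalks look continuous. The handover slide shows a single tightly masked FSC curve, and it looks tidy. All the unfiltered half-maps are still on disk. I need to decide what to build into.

What does that slide actually tell me? It shows agreement inside the mask. Both halves went through the same learned deformations, so they might share noise, and if it is mostly out in the solvent I would never see it on this plot.

I'll therefore recompute the FSC for both runs, with no mask and with a matching tight one, and read to Nyquist. I'm looking for an unmasked tail that lingers or climbs only in Flex. I don't know how common that is, so I won't presume either way. If it's absent and the stalks really are better, I can refine into Flex to its local resolution.

If it's there, I stop trusting detail where it begins. Flex then serves only for the stalks, assuming their local resolution is comfortably coarser. I'd low-pass to that resolution, fit known structures with distance restraints and leave side chains alone. The full model would go against the 3.4 Å map with reference restraints. Finally, I'd check the helix fits and the model-map FSC against the focused map, and record which map justified each part.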